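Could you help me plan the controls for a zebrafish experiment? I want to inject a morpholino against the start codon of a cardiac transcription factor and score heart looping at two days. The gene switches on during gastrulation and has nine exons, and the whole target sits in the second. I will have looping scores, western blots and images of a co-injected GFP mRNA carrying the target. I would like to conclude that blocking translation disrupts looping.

You need to examine the embryo's own transcript first. A morpholino bound within an internal exon can make that exon get skipped, and in zebrafish this happens even when the target covers the start codon. Losing exon 2 could empty your western lane just as blocked translation would. The GFP mRNA has no introns, so it cannot reveal the difference.

1. Align the target with genomic sequence. Confirm that it lies inside exon 2, and see whether it adjoins either junction.

2. Inject the dose you will use for scoring hearts, and give siblings a control morpholino. Extract RNA at the relevant stage, treat it with DNase, and prepare reactions with and without reverse transcriptase.

3. Run RT-PCR from exon 1 to exon 3. This is your most important reaction, because skipping gives a product shorter by the length of exon 2.

4. Amplify across the nearby intron to look for a longer, retained product, adding an intronic primer if the intron is long. Genomic DNA and ordinary pre-mRNA can give that same sequence, so require enrichment over the siblings. Then sequence any abnormal band.

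5. Quantify correctly spliced message against a reference transcript. Nonsense-mediated decay can clear abnormal RNA, so a faint extra band may accompany a large loss.

6. Reproduce the looping defect with a non-overlapping morpholino, and check splicing in close paralogues.

If the RNA is unchanged, a large splicing effect at that site and stage is unlikely, and blocked translation is a reasonable reading provided the specificity controls hold. If the normal product merely falls, leave the mechanism open, since abnormal RNA may have decayed or failed to amplify, or expression may be lower. If a skipped or retained product is enriched, describe your reagent as a splice blocker that may also block translation.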